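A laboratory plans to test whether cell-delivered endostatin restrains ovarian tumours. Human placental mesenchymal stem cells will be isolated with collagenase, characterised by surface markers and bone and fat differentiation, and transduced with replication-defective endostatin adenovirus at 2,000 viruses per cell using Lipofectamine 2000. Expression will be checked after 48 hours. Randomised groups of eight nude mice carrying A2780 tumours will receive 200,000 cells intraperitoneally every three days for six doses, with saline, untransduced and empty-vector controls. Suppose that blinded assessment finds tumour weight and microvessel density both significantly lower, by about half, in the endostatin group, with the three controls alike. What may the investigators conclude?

The most informative comparison is with the empty-vector cells, which, assuming matched virus dose and Lipofectamine exposure, differ essentially in the endostatin insert. Such heavy transduction could stress the cells or reduce their multipotency, and characterisation beforehand would not reveal that. However, the treatment needs them to survive and secrete for a few days between doses, which does not require making bone or fat. Procedural damage would also affect the empty-vector cells, which performed like untransduced cells and saline. To explain a halving of tumour weight, damage would have to be specific to the endostatin preparation and itself strongly antitumour, which is unlikely.

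Virus carried over with the cells would not cancel so neatly, because only the endostatin vector could make host tissue produce the protein. The entire input is 400 million viruses per dose, though, and ordinary medium changes and washing should leave only a small fraction available for transfer. The transduced cells are much the likelier source.

The investigators may conclude that endostatin-transduced placental mesenchymal stem cells restrained A2780 tumour growth in nude mice, reducing final weight by about half, and that the effect is attributable to the endostatin transgene. The lower microvessel density supports an antiangiogenic mechanism, although it does not prove that this is the only one. Retained multipotency, tumour homing and superiority over other delivery methods would each need separate evidence, but the main conclusion depends on none of them.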